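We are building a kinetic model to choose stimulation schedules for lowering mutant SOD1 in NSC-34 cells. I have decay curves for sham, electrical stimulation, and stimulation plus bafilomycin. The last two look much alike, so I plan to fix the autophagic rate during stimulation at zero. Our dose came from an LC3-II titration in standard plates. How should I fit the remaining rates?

Hold off on that zero, because every other rate will depend on it. It assumes bafilomycin blocked autophagy while current flowed. Stimulation can push LC3-II almost to baseline despite the drug, which your titration would never reveal. This is not widely replicated, so check on your own rig.

First, cross drug and vehicle with stimulation and sham in the SOD1 cells, keeping the drug on throughout. Take lysates immediately at switch-off, since later samples could have regained LC3-II.

Next, normalize LC3-II to loading, make sure the drug raises it in sham cultures, and compute:

R = (stimulated drug − stimulated vehicle)/(sham drug − sham vehicle).

If R is close to one across replicates, fit the nonlysosomal rate from your bafilomycin curve. A negligible autophagic term is then defensible.

If R is convincingly below one, fit only total loss and leave the route unassigned. Do not use R as a correction factor, since cell damage or reduced autophagosome formation could also lower it. To separate the rates, try ATG7 depletion, itself validated under stimulation.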